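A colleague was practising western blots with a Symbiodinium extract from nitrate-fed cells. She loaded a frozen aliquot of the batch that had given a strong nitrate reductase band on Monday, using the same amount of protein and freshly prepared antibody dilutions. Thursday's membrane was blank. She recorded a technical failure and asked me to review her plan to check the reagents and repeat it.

Nitrate reductase abundance in Symbiodiniaceae depends on nitrogen history before harvest. Steady growth on nitrate can leave it undetectable, in which case cells need starving and then a few hours of nitrate in the light. Her extract, however, had already given a strong band, so the cells contained plenty when harvested. Their physiology cannot explain Thursday's blank, and her reading is right. She should check transfer with a protein stain, remake the antibody and detection solutions, and run another aliquot beside purified plant enzyme. New cultures are unnecessary at this stage.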